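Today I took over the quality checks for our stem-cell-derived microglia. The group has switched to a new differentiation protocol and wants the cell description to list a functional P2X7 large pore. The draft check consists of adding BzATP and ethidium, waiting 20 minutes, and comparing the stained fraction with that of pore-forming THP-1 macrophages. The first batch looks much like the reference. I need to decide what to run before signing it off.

I should test TO-PRO-3 alongside ethidium and time the entry of each before signing. Ethidium is small, so cells with restricted permeability can reach the reference's stained fraction without admitting a larger dye. A single final picture would also conceal a late start.

For each dye, I need microglia and THP-1 wells receiving vehicle, BzATP, or BzATP with a selective antagonist. I will confirm an antagonist-sensitive calcium rise that depends on external calcium, then image every few seconds for 20 minutes or more at 37°C and stable pH. An attached cell counts as positive when it exceeds that dye's vehicle mean by three standard deviations. That gives me fractions and onset times to compare.

If both dyes enter and the antagonist suppresses them, the description is supported. If the microglia take only ethidium while the reference takes both, I will record no detectable large pore under these conditions and try longer stimulation. A reference that excludes TO-PRO-3 means the assay needs repair. Evidence for the mismatch comes from epithelial cells, so only this run will tell me whether it applies here.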